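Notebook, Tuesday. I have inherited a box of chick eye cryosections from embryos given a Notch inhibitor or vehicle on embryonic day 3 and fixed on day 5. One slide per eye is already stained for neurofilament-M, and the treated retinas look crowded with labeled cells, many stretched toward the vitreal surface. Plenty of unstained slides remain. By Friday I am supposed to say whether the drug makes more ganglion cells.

What would I actually be counting? At this age, precursors of every retinal neuron class pass through a neurofilament-M phase, so a general burst of neurogenesis would give me this same picture. RA4 shares the problem. Could I keep just the stretched or vitreal cells? No, because amacrine and horizontal precursors travel that way too.

So I need the spare slides. I'll choose stage-matched embryos and sections at one distance from the optic nerve head, within 50–600 µm. I'll stain for Islet1 (1:50), Prox1 (1:5,000) and DAPI, then count Islet1-positive, Prox1-negative nuclei through the whole thickness in thin confocal planes. Prox1 takes out the horizontal cells.

Day 5 would normally be early enough to stop there, but blocking Notch may hurry development along. Early cholinergic amacrine cells would pass my rule, so I'll also drop anything positive for choline acetyltransferase. I'll check in both groups that Islet1 stays separate from AP2α, which flags many other amacrine cells.

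Friday's figure will be an estimate based on markers. The existing slides get reported as mixed precursors and young neurons.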